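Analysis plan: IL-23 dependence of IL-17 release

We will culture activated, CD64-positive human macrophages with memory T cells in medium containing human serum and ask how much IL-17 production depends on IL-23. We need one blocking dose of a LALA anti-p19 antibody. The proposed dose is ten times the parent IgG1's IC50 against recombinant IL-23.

We will first titrate the LALA antibody in the co-culture itself. With THP-1 producers present, silenced anti-IL-23 is about 5 to 20 times less potent than wild type, despite matching it in a premix. Should that carry over to macrophages in serum, the proposed dose could leave substantial signaling.

Both variants and an isotype control will therefore be tested in co-culture and against conditioned medium, with the same T cells and serum. Dilutions will span both plateaus, as either IC50 may shift. We will use the lowest dose giving maximal inhibition on the LALA co-culture curve.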